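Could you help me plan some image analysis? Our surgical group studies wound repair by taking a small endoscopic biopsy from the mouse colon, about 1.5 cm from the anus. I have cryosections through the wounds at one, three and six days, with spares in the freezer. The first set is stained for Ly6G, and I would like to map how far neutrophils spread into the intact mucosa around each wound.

Start with your spare sections, because that intact mucosa has its own Ly6G. Absorptive cells of the distal mouse colon express it strongly without any injury, unlike those of the proximal colon, and would look like a wide halo of neutrophils. Co-stain for E-cadherin, neutrophil elastase and DAPI. Identify the epithelium first, then map only cells that have elastase and lack E-cadherin, checking some for ring-shaped or lobed nuclei. Antibody clones have not been well compared, so try yours on unwounded proximal and distal tissue to see the epithelial contribution.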